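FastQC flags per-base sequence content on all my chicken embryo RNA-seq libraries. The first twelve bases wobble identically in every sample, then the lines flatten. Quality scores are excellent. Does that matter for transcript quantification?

No, that is normal, and you can go ahead with quantification. Random hexamer priming during cDNA synthesis favours certain sequences, which skews the base composition of the first dozen or so positions. FastQC expects an even composition, so it flags most RNA-seq libraries.

Don't trim those bases. They are real transcript sequence, and removing them only shortens the reads without changing which fragments were captured. Because the pattern is the same in every sample, it should have little effect on comparisons between them.

If you use Salmon, add --seqBias to model this effect, along with --gcBias for fragment GC bias. With kallisto, the defaults are fine. Trim only if the adapter content plot shows read-through, and check that mapping rates are similar across samples.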